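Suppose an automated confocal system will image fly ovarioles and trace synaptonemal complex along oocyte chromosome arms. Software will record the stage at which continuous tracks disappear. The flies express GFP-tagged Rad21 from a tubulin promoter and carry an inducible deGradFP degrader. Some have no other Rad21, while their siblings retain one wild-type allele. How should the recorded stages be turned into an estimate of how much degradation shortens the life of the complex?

Start with what sets each recorded stage. Without induction, tracks disappear at a mean stage U. Degradation in flies with no other Rad21 advances this by D, roughly two to four stages, giving a mean of E = U − D.

It is tempting to assume that induced heterozygous siblings remain at U, since null/+ females have normal timing. However, these siblings contain engineered protein that is being destroyed, and their wild-type allele gives only partial protection. If both genotypes share the same uninduced timing, the sibling mean is H = U − fD, where f is about one half.

Subtraction gives H − E = (1 − f)D. A sibling comparison thus recovers only about half of D, and collecting more images cannot remove that bias. The quantity you want is U − E. Because findings vary among laboratories, estimate f yourself as (U − H)/(U − E) instead of simply doubling the sibling difference.

The design follows from these equations.

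1. Image uninduced flies of each target genotype to obtain U, and give induced heterozygotes their own partial-loss category.
2. Image null/+ flies and flies expressing the degrader without its target. If both sit at U, neither half dosage nor the degrader alone accounts for D.
3. Repeat using TEV cleavage at two different positions. Earlier disassembly with both cuts and with degradation, even by unequal amounts, argues against toxic fragments.
4. Process every group together, including induced engineered-only flies, and review the traces blind to genotype.

A shift in degrader-only flies suggests toxicity, which must be resolved first. If only E moves in an adequate sample, the sibling control is sound for this readout. If H also moves while degrader-only flies stay normal, classify the siblings as partial loss and have the software report U − E.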